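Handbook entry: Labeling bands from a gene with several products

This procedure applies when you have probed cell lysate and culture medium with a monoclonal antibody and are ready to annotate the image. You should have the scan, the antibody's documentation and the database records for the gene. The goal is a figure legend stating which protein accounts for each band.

A band forms wherever enough protein carries the antibody's epitope, which can lie anywhere in the immunogen. The catalog's isoform name can therefore understate what binds, while its domain name can overstate it.

1. Translate every transcript and pool identical products, since untranslated differences also earn separate names.
2. Align the products with the full immunogen, and split it wherever the set of matching isoforms changes. This matters most, because immunogens can run past the named domain into alternatively spliced sequence.
3. Mark complete matches as expected and partial matches as uncertain, because these may lack the epitope.
4. Express each isoform with a tag that survives processing. Include empty vector to reveal background.
5. Probe with the monoclonal and another species' anti-tag antibody in separate fluorescence channels. Overlap shows recognition, while tag alone shows a miss. Confirm with a common-domain antibody.
6. Find the segment present in all positives and no negatives, since it predicts untested isoforms. It remains an inferred epitope until deletion or peptide competition confirms it.
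7. Annotate lysate and medium separately, because processing can change sizes.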